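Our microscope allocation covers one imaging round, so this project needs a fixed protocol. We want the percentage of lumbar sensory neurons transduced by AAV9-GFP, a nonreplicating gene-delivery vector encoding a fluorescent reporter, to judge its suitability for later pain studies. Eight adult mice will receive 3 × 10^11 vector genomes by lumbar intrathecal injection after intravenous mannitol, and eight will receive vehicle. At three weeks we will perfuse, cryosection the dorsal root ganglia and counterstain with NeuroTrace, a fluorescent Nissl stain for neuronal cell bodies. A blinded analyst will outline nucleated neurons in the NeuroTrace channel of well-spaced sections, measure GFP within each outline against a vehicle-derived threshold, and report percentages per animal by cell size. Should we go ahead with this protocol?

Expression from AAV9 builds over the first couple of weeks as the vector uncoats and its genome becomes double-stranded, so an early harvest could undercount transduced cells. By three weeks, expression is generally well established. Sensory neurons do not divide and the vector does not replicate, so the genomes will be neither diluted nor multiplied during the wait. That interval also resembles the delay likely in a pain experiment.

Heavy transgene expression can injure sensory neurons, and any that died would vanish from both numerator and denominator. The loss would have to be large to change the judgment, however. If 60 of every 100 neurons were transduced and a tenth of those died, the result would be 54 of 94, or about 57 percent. But would an injured neuron have to die to vanish from the count? It only has to become invisible in NeuroTrace. That stain labels ribosomal RNA in Nissl substance, which disperses in injured neurons, so the strongest expressers could be the hardest to outline. Missing a third of those 60 positives would give 40 of 80, or 50 percent, and neither blinding nor vehicle animals would expose the error.

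Reasoning makes this a suspicion, and it took experiment to show that it happens, though the evidence is still limited. At intrathecal doses like this, some intensely green neurons lack Nissl staining, and satellite cell nodules can replace others. The fraction missed is unknown and may be small.

The protocol should go ahead with amended counting. Include DAPI in the single imaging round, overlay the blinded outlines on unsaturated GFP images, and add any missed nucleated neurons, reporting percentages with and without them. Also score neighboring hematoxylin and eosin sections blind for lesions. Confidence is good that this will give a useful percentage of surviving neurons and reveal damage relevant to pain studies.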